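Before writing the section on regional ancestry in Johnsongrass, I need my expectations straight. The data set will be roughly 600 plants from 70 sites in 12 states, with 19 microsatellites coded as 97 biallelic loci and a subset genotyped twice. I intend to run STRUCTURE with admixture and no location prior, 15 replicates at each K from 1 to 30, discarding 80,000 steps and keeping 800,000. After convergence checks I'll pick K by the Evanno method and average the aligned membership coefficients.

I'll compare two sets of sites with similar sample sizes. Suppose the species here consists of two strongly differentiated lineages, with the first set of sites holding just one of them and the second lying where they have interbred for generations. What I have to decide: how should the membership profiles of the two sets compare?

STRUCTURE was developed for diploid, sexually reproducing populations and assumes Hardy–Weinberg and linkage equilibrium within clusters. Johnsongrass is tetraploid, often selfs and spreads by rhizomes, and its 97 scored bands are not independent because they come from 19 microsatellites. These departures can overstate precision and turn local families into extra clusters. To change this comparison, however, they would have to overwhelm strong differentiation between the lineages, which is unlikely. Selfing after hybridisation fixes a mosaic of both ancestries, so the descendants still appear mixed.

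The ceiling of 30 clusters would matter if the aim were to resolve every site. With two dominant lineages, the Evanno statistic should peak at K = 2, far below that limit, and finer structure would not erase the main split.

At K = 2, plants in the first set should therefore have nearly uniform profiles, with membership close to one in the same cluster. Plants in the second should have substantial membership in both clusters, with proportions varying according to local ancestry and backcrossing, and not necessarily centred on one half. That mixing should appear within individuals, which distinguishes interbreeding from the mere coexistence of two pure lineages.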